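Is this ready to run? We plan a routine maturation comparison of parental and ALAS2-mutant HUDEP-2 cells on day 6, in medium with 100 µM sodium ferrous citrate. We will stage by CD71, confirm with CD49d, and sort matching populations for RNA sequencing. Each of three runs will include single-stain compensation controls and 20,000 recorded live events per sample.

Most people would ask about spillover between the two channels, but your compensation controls cover that.

What catches my attention is that the confirming measurement is exposed to the same perturbation as the original. When errors have a common source, consistency says little about accuracy. In cryo-electron microscopy, reconstructions from two halves of a dataset can match in details that aren't real, possibly because both use one model of how the molecule flexes.

Your markers share a heme-starved, iron-loaded cell. There, CD71 and CD49d can sink together even as morphology shows less maturation. Whether iron causes this is unproven, but you risk calling a lagging culture advanced and sequencing mismatched populations.

Make three changes first. Decide which line is ahead from blindly scored May-Grünwald-Giemsa cytospins, relying on nuclear condensation and size more than color. Include mutants given 1 mM 5-aminolevulinic acid throughout differentiation, which should gain heme and mature forms if heme shortage is holding them back. Finally, replace the sort with an earlier parental harvest, near day 4.5, chosen to look no more mature than your day 6 mutants.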